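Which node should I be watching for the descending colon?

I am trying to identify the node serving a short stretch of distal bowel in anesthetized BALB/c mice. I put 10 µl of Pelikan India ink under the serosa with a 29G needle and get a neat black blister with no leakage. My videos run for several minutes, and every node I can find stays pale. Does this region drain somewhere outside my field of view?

Watch the caudal node, but change your ink first. Your blister suggests a correct injection. In the mouse gut subserosa, India ink forms a deposit without visible drainage, so pale nodes tell you nothing about the route.

Buy black Chinese calligraphy ink, preferably AMI. It also stays at the site, but it darkens the draining node within seconds. Both products contain carbon, and whether particle size, clumping or binder explains their different behavior has not been tested. Graphite would give you the same blank result, and 2% Evans blue or Chicago blue would spread too far for a clean assignment.

The evidence is by eye and limited to one brand of each ink, so check your purchase, straight from the bottle, in the ileum. You should see a tight spot, a black lymphatic and a stained node inside a minute. If a good blister drains nowhere, try another calligraphy ink.

Then return to the colon with the same needle and volume. Have the nodes exposed and the video running beforehand, follow the vessel, and take a still at sixty seconds.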